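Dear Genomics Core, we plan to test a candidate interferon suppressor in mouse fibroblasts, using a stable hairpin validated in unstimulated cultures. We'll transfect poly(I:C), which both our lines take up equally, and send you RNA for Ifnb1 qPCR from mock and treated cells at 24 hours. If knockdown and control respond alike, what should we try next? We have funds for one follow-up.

Dear colleagues, uneven delivery would be most people's first suspect, but your lines have equal uptake.

We would look at the gap between where the tool is validated and where it is used. An intervention that fades under the test conditions can make an important component seem dispensable. If your candidate reappears during treatment, you could discard it without ever having tested its absence.

In breast cancer cells, transfected poly(dA:dT) can partly or wholly restore an shRNA-silenced transcript within 24 hours, with no shift in control cells. The cause is unknown, so for your cells and stimulus this is only a suspicion.

Before spending the funds, let us measure the candidate in the RNA you send, comparing knockdown with control separately for mock and poly(I:C). If it stays low, confirm that the protein does too, then consider saturation, redundancy or no real effect. If it rebounds, spend the money on a knockout, which avoids RNA interference altogether.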